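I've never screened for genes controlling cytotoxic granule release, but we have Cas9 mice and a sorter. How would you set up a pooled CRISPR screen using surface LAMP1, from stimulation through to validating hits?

I'd screen a focused library in Cas9 OT-I cells, stimulate with peptide-pulsed targets, and compare guides in LAMP1-high and LAMP1-low cells. If crossing to OT-I would take too long, use your Cas9 CD8 cells against P815 targets with anti-CD3. Avoid relying on PMA plus ionomycin alone, which bypasses proximal signalling and misses adhesion genes.

Start with about 1,000 expressed genes, four guides each, and 200 non-targeting controls. Include Unc13d, Rab27a and Stx11 as positive controls, and pilot those individually before scaling up. Go genome-wide only if you can sort hundreds of millions of cells.

Activate with anti-CD3/CD28, spinfect with ecotropic retrovirus at 24 hours, and aim for 20 to 30% transduction so most transduced cells carry one guide. Select or sort for the vector marker, then expand in IL-2 at about 100 U/mL until day seven or eight. Maintain at least 500 cells per guide, with three independent replicates.

Mix T cells 1:1 with dye-labelled EL4 cells pulsed with SIINFEKL, using a dose that gives roughly 50 to 60% responders. Spin briefly and incubate for two hours with fluorescent anti-LAMP1 present throughout. Break up conjugates in cold EDTA buffer, then sort the top and bottom 20% of live, transduced CD8 singlets, collecting about two million cells per bin. Keep an unsorted sample to identify growth effects. Amplify guides from all the recovered DNA, sequence at 500 reads per guide, and compare bins with MAGeCK.

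Expect many TCR signalling hits. Co-staining CD69 and sorting within the positive cells enriches for secretion and adhesion defects, though you'll need about four hours of stimulation.

Retest the best 20 to 30 genes with two fresh guides each and confirm editing. Measure total LAMP1, granzyme B stores, conjugate formation, interferon gamma and killing to separate release defects from the alternatives. Loss of an adhesion protein such as talin can mimic a fusion defect even with PMA plus ionophore in the coculture, because the drugs don't replace integrin contact. This may not hold in every system, so check it by blocking LFA-1 in control cells, and look at conjugates before assigning a hit to the granule machinery. Finish by rescuing your strongest hits with guide-resistant cDNA.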